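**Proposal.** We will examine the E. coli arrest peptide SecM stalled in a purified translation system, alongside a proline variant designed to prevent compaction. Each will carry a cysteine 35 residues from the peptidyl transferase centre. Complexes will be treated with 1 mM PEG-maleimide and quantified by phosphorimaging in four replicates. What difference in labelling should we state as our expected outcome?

**Review.** The outcome is a single magnitude, compared between subjects whose available range is unmeasured. A subject with more range tends to give a bigger response, regardless of the property being tested. In visual search, easily distracted people appear better at learning to ignore a distractor, partly because they have more distraction to lose.

The range here is set by how completely each construct labels outside the tunnel. Its direction has to be known from experience: this peptide's compact wild type plateaus at 40–50%, and extended variants near 25%. Shielding by external structure is one untested explanation. Since position 35 is exposed even in the compact chain, I would expect the proline variant to label less. Read as burial, that would appear to refute a correct hypothesis.

Please state the expected outcome as a movement of the protection boundary, defined against each construct's own plateau. Add cysteines at 20, 25, 30, 40 and 45, normalise each series separately, and report where it passes one half. Positions 25 and 30 should discriminate best. Predict about 31–35 protected residues for wild type, and 21–25 if the variant is fully extended.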